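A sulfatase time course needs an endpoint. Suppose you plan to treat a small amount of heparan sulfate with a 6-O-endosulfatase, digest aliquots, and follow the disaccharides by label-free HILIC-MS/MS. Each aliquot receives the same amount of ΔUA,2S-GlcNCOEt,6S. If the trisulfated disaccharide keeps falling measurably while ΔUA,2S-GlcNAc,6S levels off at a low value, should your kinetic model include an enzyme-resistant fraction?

The plateau is in a dwindling analyte measured beside a spike that never dwindles. Any signal that a constant spike adds to an analyte's channel eventually dominates it and can imitate a resistant fraction.

In pure disaccharide mixtures containing this standard, ΔUA,2S-GlcNAc,6S can become unmeasurable while the trisulfated species is still measurable. Background from the standard is the likely cause, on limited evidence. Your lot and spike level may behave differently, but a good trisulfated trace cannot vouch for the plateau.

1. Start a sequence before any concentrated standard has been injected. Run a solvent blank and a blank containing only the internal standard at the time-course level.
2. Run a mixture delivering 0.025 pmol of each disaccharide, with and without the spike. Make all of these injections in triplicate if you can, and inspect every analyte channel.
3. If only the spiked blank shows analyte signal, first try lowering the spike, which may worsen precision, or changing the lot or transitions. Repeat the blanks to see whether the change worked.
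4. If both blanks show signal, track down carry-over or contamination.
5. If neither does, compare the low mixtures. A loss of signal on spiking suggests ion suppression. Weakness without the spike suggests sulfate loss, adducts, adsorption or poor ionisation. If the spiked mixture is measurable, keep the assay.
6. Where background remains, set reporting limits from replicate spiked blanks. One common detection threshold is their mean plus three standard deviations, with a higher limit for quantification. Mark blank-level time points as not detected. Subtracting the mean corrects a stable offset but leaves the scatter.

Early points can be normalised as usual if they and the calibrant are far above the spiked blank. Consider a resistant fraction only if the plateau also stands clearly above it. Otherwise, claim no resistant fraction from these data and repeat the late points with more material.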